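An immunologist would naturally assume that helper T cells displaying CD25 and CD127 are conventional, since that usually holds in blood. In breast tumours they can look regulatory, possibly through conversion, and misfiling them inflates the apparent kinship between the lineages.

A microscopist might equally trust QUMA-1, which picks out four-stranded RNA in human cells. In fixed malaria parasites it also lights up DNA, and RNA gets the credit. Each label loses its exclusivity in new surroundings.

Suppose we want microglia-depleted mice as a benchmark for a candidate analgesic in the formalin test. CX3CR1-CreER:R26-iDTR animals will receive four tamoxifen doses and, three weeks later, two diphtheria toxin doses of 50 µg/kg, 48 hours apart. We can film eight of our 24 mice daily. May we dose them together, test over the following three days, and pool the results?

Pooling assumes that one marker removes the same single population throughout. When several populations share a marker, their effects merge under one name. CX3CR1, like those labels, has an additional target: pain-promoting macrophages in the dorsal root ganglia. Early sessions would probably measure both losses, inflating the benchmark against which the drug is judged.

These macrophages are killed despite the three-week interval. They happen to regain normal numbers by day 3 after the last dose, while spinal microglia remain largely absent. Stagger dosing across three balanced cohorts, so that every mouse receives formalin on its own day 3. A selective fall in the second phase cannot validate a cohort, since macrophage depletion can mimic it. Before pooling, stain each animal's cord, ganglia and paw skin to confirm that only the cord remains depleted.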